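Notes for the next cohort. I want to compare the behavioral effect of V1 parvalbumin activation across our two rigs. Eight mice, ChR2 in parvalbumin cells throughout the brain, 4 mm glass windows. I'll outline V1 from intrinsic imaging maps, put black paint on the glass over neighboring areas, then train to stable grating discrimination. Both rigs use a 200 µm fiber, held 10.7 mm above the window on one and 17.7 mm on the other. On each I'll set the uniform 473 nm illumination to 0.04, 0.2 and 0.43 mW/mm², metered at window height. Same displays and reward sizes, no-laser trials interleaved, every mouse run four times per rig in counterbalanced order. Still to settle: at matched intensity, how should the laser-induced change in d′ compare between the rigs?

Fiber height changes the size of the beam. Assuming a typical numerical aperture of 0.22, the spots are roughly 5 and 8 mm across, so the higher fiber needs about 2.7 times the total power for the same irradiance. With ChR2 throughout the brain, a wider spot could recruit more cortex. Here, however, both spots cover the window, and the paint defines the same V1 aperture on both rigs. Equal irradiance through an equal aperture delivers equal power to the tissue.

Leakage through the paint would matter if it approached effective intensities. Even 1% transmission at the highest setting gives only about 0.004 mW/mm², a tenth of the lowest dose. Such leakage, like scattering beneath the paint's edge, would also be nearly identical on both rigs.

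The wider beam does spill more light around the window, which could matter if it reached the eyes or translucent skull. An opaque surround and ordinary light shielding make that contribution minor.

The laser-induced change in d′ should therefore be the same on both rigs, within measurement error, at each of the three intensities. The mice receive effectively the same V1 stimulation, and no correction for fiber height is needed beyond the planned metering.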